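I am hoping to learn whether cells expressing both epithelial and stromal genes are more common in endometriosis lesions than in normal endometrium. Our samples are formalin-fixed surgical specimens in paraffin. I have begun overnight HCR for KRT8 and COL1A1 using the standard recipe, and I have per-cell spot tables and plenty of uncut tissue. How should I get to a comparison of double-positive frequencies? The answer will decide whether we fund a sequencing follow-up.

A quick comparison could mistake staining background for a hybrid cell population. Overnight amplification at the standard 60 nM can leave nonspecific spots, and a truly epithelial cell needs only a few in the COL1A1 channel to look double positive. If lesions retain more hairpin, you could even obtain a false group difference.

Check this before committing the money. Cut consecutive sections from both tissue types and amplify at 6, 20 and 60 nM per hairpin, pairing every condition with a probe-free slide. Add a hairpin-free slide to identify native fluorescence. For 6 nM, use 1.5 µL of each 3 µM stock in a final 750 µL. Leave all reactions for 12 to 16 hours, since less time costs real brightness.

Use the most dilute condition that still identifies glands and stroma reliably. That may be 6 nM, although the evidence for it is limited to one laboratory.

Restain both groups under that condition, remove cells that fluoresce in an unused channel, and inspect double positives for outlines that cross into neighbors. Then compare frequencies by patient, showing the control false-call rates alongside them.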